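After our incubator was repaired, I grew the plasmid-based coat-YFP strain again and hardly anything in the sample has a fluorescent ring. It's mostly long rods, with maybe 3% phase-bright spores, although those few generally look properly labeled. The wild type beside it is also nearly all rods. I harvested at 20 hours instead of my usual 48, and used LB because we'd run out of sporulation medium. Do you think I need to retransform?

No, I wouldn't retransform. LB supports sporulation poorly, and 20 hours is early, so most cells never made a coat to label. The wild type failed in the same way, and the few spores you did get have rings, which suggests the construct is fine.

For the repeat:

- Streak from your frozen stock with the usual antibiotic and start from a fresh colony, with wild type alongside.
- Use your normal sporulation medium for the full 48 hours. If it hasn't arrived, make Schaeffer's medium from 8 g nutrient broth, 1 g KCl and 0.12 g magnesium sulfate heptahydrate per liter. After autoclaving, add calcium nitrate to 1 mM, manganese chloride to 10 µM and ferrous sulfate to 1 µM.
- Shake well, with the flask only a tenth to a fifth full.
- Since the incubator was just repaired, check its temperature with a separate thermometer in a flask of water.

Look at 24 hours, when plenty of phase-bright forespores or spores should be visible. If both strains still sporulate poorly, check aeration and the medium, or try another incubator. Retransforming only becomes worthwhile if you get plenty of spores and most have lost their usual label.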